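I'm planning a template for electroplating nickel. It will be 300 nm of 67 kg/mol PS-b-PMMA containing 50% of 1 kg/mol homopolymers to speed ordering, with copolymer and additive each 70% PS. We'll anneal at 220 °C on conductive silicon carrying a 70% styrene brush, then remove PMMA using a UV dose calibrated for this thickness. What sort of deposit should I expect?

Underexposure would be most people's first thought, but your dose is already calibrated.

What catches my eye is an ingredient added for speed, in an amount large enough to change the interface too. Faster ordering only brings a film sooner to its preferred state, and very short chains probably shift that preference by concentrating at the wall.

Here the PS matrix and its short homopolymer can cover the styrene-rich brush if the cylinders lie flat. That leaves no straight channels to the electrode, so I'd anticipate sparse or patchy nickel, which you could easily blame on the bath.

The 70% rule for upright cylinders belongs to neat copolymer. In blends like yours, that brush gives horizontal cylinders and mostly vertical lamellae, even through 300 nm. Inspect a cleaved edge before plating. If you need wires, screen brushes using this exact blend. If walls would serve, change the homopolymer ratio to 20:80 PS:PMMA, giving 45% PS overall, and confirm in cross-section that the lamellae reach the electrode.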